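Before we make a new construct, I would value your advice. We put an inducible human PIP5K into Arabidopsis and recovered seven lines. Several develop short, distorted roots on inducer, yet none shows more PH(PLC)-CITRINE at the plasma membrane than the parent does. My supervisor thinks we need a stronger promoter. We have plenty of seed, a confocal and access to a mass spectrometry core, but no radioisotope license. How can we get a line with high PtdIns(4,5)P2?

You may already have one. Root cells can accumulate a great deal of PtdIns(4,5)P2 without recruiting this biosensor, so your images cannot rule out any line. Postpone the cloning and ask whether the core can quantify phosphoinositides. If it cannot, find a collaborator for ³²P labeling and thin-layer chromatography.

Submit all seven lines, including those with normal roots, along with the parent. Provide at least three biological replicates each of treated and mock seedlings, about six days old, and ask how much tissue is needed. Normalize PtdInsP2 and PtdInsP to total phospholipid, and compute treated/mock changes in each and in PtdInsP2/PtdInsP. A useful line matches the parent without inducer, then reliably surpasses it in both PtdInsP2 and the ratio.

Test those lines over several doses and times, and adopt the briefest induction that works. As a secondary check, see whether a differently colored PH(FAPP1) sensor for PtdIns4P disappears from the plasma membrane. Since the kinase also depletes that substrate, the distorted roots cannot be blamed solely on extra PtdIns(4,5)P2.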